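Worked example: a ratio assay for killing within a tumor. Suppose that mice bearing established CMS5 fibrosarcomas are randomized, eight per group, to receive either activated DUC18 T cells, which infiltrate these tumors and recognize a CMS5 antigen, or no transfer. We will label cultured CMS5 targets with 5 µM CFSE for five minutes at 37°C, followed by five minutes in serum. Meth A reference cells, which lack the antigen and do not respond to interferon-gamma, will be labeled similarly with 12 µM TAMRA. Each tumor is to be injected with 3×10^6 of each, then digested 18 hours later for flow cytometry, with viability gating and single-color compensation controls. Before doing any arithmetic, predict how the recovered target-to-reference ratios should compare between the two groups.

The CMS5-to-Meth A ratio should be lower in the mice that received DUC18 T cells than in the controls.

The T cells recognize and kill CFSE-labeled CMS5, removing them from the live gate. Meth A cells lack the antigen and do not respond to the interferon-gamma released nearby, so they should be largely spared. They serve as a measure of how much of the injection stayed in the tumor and was recovered. The control ratio may differ from 1 because the two lines need not survive or digest equally well, which is why we use it as the baseline.

We might wonder whether CFSE changes how easily the targets are killed. To do that, it would have to disturb antigen presentation or the cells' death machinery appreciably. Five minutes at 5 µM followed by a serum quench is a mild, routine treatment, and cells labeled this way remain good cytotoxic T cell targets. Any slight toxicity from the dye occurs in both groups and divides out, while a small change in susceptibility would neither erase nor reverse the difference. The labeled cells are therefore a reasonable stand-in for unlabeled CMS5.

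Now for the arithmetic: percent specific killing is 100 × [1 − (treated ratio ÷ mean control ratio)]. If, for illustration, controls averaged 0.9 and a treated tumor gave 0.36, specific killing in that tumor would be 60% over 18 hours.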